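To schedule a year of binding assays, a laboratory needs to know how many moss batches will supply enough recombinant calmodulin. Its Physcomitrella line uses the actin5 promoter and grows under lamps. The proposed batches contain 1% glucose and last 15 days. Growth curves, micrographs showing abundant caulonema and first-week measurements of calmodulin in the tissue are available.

A batch yields Y = c × m, where c is product per gram and m is fresh weight, both at harvest. Glucose therefore pays only if m rises by a greater factor than c falls. Yet by two weeks, c can be over tenfold lower than without sugar, while m barely changes. Early assays cannot predict c, and neither can caulonema, which sugar and auxin both induce with opposite effects on product.

Consequently, omit sugar and measure Y in triplicate, with and without 10 µM 1-naphthaleneacetic acid, since these effects are unconfirmed for this protein. Then batches = demand ÷ (best Y × fractional recovery).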